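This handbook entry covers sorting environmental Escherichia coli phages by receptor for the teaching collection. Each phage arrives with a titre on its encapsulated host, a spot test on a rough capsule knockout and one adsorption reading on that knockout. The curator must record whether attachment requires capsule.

The customary rule labels any phage that binds the knockout as capsule-independent, but appearance cannot exclude residual polymer. Rough, plaque-resistant cells, including initiating-transferase mutants, may keep long chains and capture most phage within an hour. Others capture almost none.

1. Include the parent and two or more different knockouts, because mutant choice can reverse the label.
2. Purify polysaccharide from about 10⁹ CFU each by hot phenol–water extraction, so that lanes are comparable.
3. Compare sizes on 12% SDS-PAGE with alcian blue, and silver-stain lipopolysaccharide separately. Total sugar can conceal a shift between the two.
4. Sample equally dense cultures at 10 and 60 minutes to catch slow binding, stopping productive hosts before their burst. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).
5. Withhold the label if binding tracks large polymer. Assign it provisionally if binding survives without polymer. Lacking a gel, write "residual capsule not excluded."
6. Check each host by complementation and with a specific depolymerase, because this caution rests on limited Klebsiella evidence and laboratories disagree.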